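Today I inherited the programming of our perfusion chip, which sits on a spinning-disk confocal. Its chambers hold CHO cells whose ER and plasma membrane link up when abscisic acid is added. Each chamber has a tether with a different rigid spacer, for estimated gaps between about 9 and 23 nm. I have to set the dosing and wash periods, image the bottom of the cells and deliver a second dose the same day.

One wash time for every chamber would be convenient, but a shared drug-binding pair doesn't guarantee shared recovery. With chemical induction, as with light, the longest spacer should build contacts soonest, make them largest, lose them slowest and retain the most. I therefore need to plan around the widest gap, although a concentration argument would have pointed me to the narrowest.

Even without a spacer, I should allow about an hour for half the induced area to disappear. I'll begin with several hours of washing and determine the extra delay myself, keeping dose, flow and expression matched.

From the plasma membrane partner's channel I'll extract contact area fraction, then fit washout as P + (A_peak − P)exp(−k_off·t), estimating P from the data. The half-time is ln2/k_off, and the retained share is (P − A₀)/(A_peak − A₀), with A₀ measured before dosing.

Residuals tend to be smaller with the drug than with light, but the second valve opens only once baseline is confirmed. If that takes too long, I'll reserve repeat dosing for the short tether.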